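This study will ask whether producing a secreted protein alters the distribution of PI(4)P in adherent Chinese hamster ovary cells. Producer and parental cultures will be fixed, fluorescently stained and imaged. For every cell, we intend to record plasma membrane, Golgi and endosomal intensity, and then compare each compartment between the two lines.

All three measurements will come from one stain with recombinant, dye-labelled SNAP-P4C. Antibodies would split them across samples, since in human cells they need different detergents for the plasma membrane and Golgi. We will follow the probe's full protocol, including 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde), 45–60 minutes on ice with 500 nM probe in 0.5% saponin, and post-fixation. Because this coverage is known from HeLa cells, we will first verify each pool in the hamster lines. The analysis will then treat the three intensities as paired within each cell.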